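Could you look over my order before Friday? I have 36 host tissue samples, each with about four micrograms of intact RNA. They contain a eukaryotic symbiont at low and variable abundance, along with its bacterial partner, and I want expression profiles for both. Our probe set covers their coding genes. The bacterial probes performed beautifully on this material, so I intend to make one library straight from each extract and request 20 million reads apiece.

You have enough RNA for two libraries each, and I would make both. Even where bacterial capture gives 90% coding reads, multimapping rRNA can leave just 20-30% of the eukaryote's mapped reads usable.

1. Poly(A)-select one portion before eukaryotic capture, which should make about half countable. This assumes the transcripts you care about are polyadenylated. Capture the bacterium from the unselected portion.
2. Verify that the probes cover your counting annotation, screen them for host and target rRNA matches, and disregard genes overlapping rRNA. Carryover may persist anyway.
3. Divide the counts you want by (target-mapped fraction × coding fraction), and pad for duplicates. For your sparsest samples, assume 0.45 coding with selection or 0.2 without. If a quarter mapped, your present order would give only one million counts.
4. Try the lowest-burden sample first, because these estimates are tentative and other groups' outcomes vary. Align to all organisms jointly, keeping multimappers, and reset depth after measuring target, coding, multimapping and rRNA shares.
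5. When everything is sequenced, subsample to see whether gene detection saturates.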